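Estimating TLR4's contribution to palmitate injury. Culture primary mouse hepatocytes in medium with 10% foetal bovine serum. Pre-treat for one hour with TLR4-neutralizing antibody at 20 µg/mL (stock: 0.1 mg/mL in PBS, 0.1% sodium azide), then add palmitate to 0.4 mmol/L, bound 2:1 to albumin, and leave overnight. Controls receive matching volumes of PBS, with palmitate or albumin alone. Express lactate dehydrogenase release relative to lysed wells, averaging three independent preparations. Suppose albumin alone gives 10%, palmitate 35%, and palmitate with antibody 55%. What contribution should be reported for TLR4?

Taken at face value, the antibody raises palmitate-dependent release from 25 to 45 percentage points, giving a contribution of minus 80% and suggesting that TLR4 protects the cells. Your controls could all behave perfectly while that reading was wrong, because none contains anything from the antibody vial except PBS.

Reaching 20 µg/mL from a 0.1 mg/mL stock is only a fivefold dilution. The antibody wells therefore contain 0.02% sodium azide, about 3 mmol/L, overnight. That is enough to inhibit cytochrome c oxidase substantially. Primary hepatocytes depend heavily on respiration, both for ATP and to oxidise fatty acids, so azide can injure them directly and worsen palmitate toxicity. It could readily account for the extra 20 points and conceal a real benefit of blocking TLR4.

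The immunoglobulin itself could have non-specific effects, but these are much less likely to be this large at 20 µg/mL. Replacing a fifth of the medium with PBS is already matched in your controls.

You should report no TLR4 contribution from these data. The rise to 55% most likely reflects azide toxicity, and TLR4's role cannot be recovered from the three values. Repeat with azide-free, low-endotoxin antibody, or buffer-exchange this stock, and compare it with a matched isotype control, each with and without palmitate. Confirm that the antibody blocks an LPS response. Adding 0.02% azide alone, with and without palmitate, would test the explanation for the present result.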